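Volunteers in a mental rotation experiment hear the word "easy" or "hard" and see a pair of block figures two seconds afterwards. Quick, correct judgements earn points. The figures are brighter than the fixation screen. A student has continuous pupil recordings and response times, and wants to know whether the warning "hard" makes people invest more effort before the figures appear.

These traces arise as people ready themselves shortly before an expected event and the pupil widens after a lag.

**Why might average size mislead the student?**

Little extra diameter has accumulated when the figures arrive, and a baseline taken before the warning probably adds drift and cue-related noise. Sizes can look alike while rates of widening differ clearly.

**What should she calculate?**

She should regress cleaned size p on time t in seconds for each volunteer's condition averages, then compare the slopes, Σ(t − mean t)(p − mean p) / Σ(t − mean t)². The window starts at the pooled trace's final rise, near −700 ms from figure onset, and is fixed before comparison. It normally ends at +300 ms, but these bright figures call for +200 ms to avoid the light reflex.

**What would make steeper "hard" slopes convincing?**

The ramp should be nearly linear, and the difference should keep its sign in neighbouring windows, since the timing is not well established. Faster responses with steeper slopes at a given difficulty would support effort, though arousal remains possible.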